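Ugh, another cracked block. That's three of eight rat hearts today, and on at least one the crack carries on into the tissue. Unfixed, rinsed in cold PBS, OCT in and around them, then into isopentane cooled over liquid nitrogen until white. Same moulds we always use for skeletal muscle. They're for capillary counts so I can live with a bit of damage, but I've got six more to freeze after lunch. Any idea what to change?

It's probably thermal stress. The outside freezes hard, then the core expands and splits it, which is worse in something as bulky as an OCT-filled rat heart. After lunch, I'd change these:

- Freeze a 3 to 4 mm midventricular slice, blotted well, in minimal OCT.
- Lift it out as soon as it's frozen through, roughly 15 to 20 seconds, and put it on dry ice.
- Try one first. If it cracks, or the hearts must stay whole, use isopentane on dry ice. Slightly larger ice crystals are usually fine for capillary counts.

Keep the three cracked blocks, as you can still count fields away from the split. A little OCT frozen into the crack will hold them together for cutting.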